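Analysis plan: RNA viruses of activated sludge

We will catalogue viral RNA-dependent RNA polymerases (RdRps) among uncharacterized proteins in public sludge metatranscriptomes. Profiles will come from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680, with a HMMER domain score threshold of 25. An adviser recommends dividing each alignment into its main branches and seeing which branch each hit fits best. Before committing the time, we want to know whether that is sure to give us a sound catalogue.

Without this step, the catalogue will consist mostly of proteins closer to reverse transcriptases (RTs) than to RdRps, and it can be around tenfold too long. The viral names of the two families offer no protection.

So yes, the advice is worth following. It has been put into practice, and it removes the hits that fit RT better. The suspected source of those hits is the RT-like sequences present in both alignments, but the comparison is useful even if RTs pass simply because they are common and distantly related to RdRps. It does not guarantee a complete or pure catalogue. The real RdRps it sacrifices have not been counted, and it has not been weighed against a higher threshold.

The work will proceed as follows.

1. We will infer a tree from each of the two source alignments.
2. We will recognize the RdRp group by its named RdRps, and the RT group by members such as maturases and group II intron proteins.
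3. We will build one profile from each group.
4. We will score every sludge hit against both kinds of profile and retain it only when its RdRp score exceeds its RT score. This is the decisive filter, and it takes priority over any downstream annotation.
5. We will examine the retained proteins with BLAST and PalmScan. Either a strong RT match or an RT-like core will be grounds for exclusion.

A protein that has both an intact RdRp core and a close match along its whole length to a verified viral RdRp may be assigned directly from its best hit, because an RT would not supply that evidence. All other proteins will enter the catalogue only after passing steps 4 and 5, and will be listed as candidates.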